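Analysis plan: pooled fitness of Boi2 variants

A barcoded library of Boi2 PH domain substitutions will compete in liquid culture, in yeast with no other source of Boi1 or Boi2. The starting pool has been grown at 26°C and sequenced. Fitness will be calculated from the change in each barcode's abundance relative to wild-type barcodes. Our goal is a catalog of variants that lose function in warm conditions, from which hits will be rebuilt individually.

The initial competition will run in parallel at verified temperatures of 26, 35, and 37°C. Variants that are fit at 26°C and depleted in either warm culture count as hits. We will neither average the warm scores nor interpolate between endpoints, because lipid-pocket mutants can fail at 35°C yet grow at 37°C, possibly through heat-elevated PI(4,5)P2. Without the middle culture, they would never be chosen for rebuilding. Support for this pattern rests on a few Boi1 alleles, so apparent reversals will be checked in individual cultures across the same temperatures.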